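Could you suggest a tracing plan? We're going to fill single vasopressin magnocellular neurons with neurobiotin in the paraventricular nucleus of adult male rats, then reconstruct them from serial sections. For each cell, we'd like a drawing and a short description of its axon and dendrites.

Tracer spreads into axons and dendrites alike, so the labels come from you. Well-filled cells of this type show roughly two to four axon-like processes leaving the soma or proximal dendrites, and stopping at one can miss half or more.

Follow every process across sections at 100×. Identify main axons heading toward the pituitary, then other separately arising fibers that run far at constant diameter, branch extensively like strings of pearls, or contain vesicular glutamate transporter 2. Call these "axon-like," since their identity is unproven. Tally continuously traced origins, collaterals and ambiguous short beaded processes separately.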